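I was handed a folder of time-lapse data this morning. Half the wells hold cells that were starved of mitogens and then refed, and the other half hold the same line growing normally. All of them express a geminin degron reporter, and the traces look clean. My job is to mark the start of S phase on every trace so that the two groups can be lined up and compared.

These traces rise because APC/C-Cdh1 stops destroying the reporter, so I am seeing replication only indirectly. The events roughly coincide in cycling cells, but refed MCF10A cells need about another hour to show EdU incorporation. Marking the rise could therefore place my refed group early. I'll provisionally move only their first-cycle marks an hour later and say so. Since that estimate rests on little evidence, I'll request filmed wells of both groups, fixed straight after a 10–15 minute EdU pulse. Each group's offset will be the time past onset when median EdU lastingly exceeds G1 background.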